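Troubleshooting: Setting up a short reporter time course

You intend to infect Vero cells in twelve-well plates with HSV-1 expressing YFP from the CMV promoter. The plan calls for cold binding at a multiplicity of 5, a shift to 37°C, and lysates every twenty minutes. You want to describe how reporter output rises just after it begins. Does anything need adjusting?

Yes, the warming temperature needs changing most. At 37°C, cells turn on across more than three hours, and even the central half take about an hour. Lysates twenty minutes apart contain shifting proportions of dark and bright cells, so the curve confuses more cells starting with each cell making more.

Bind for one hour at 4°C, bring the plates quickly to 39°C, and leave them at that temperature. This compresses onset while hardly shifting its median.

Also raise the multiplicity to 20, the dose at which the heat benefit is established. Although 5 infects nearly everything, 20 shortens the wait from the first onset to the median at 37°C. Dose alone does little for the central half. Omit serum starvation, which brings no detectable improvement once both changes are made.

Heat can affect the host, so collect mock-infected wells held at 39°C at matching times. The CMV promoter is itself heat-responsive, and any claim about native viral genes would need separate confirmation by single-cell RNA staining. For this YFP curve, run at 39°C and multiplicity 20.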